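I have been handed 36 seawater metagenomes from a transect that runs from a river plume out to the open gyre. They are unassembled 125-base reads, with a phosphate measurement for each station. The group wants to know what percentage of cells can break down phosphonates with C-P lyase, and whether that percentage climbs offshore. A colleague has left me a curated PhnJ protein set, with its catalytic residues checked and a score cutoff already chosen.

The curation tells me that the references are real PhnJ. My reads cover only about 40 amino acids, though, and a fragment that short could come from a protein with another job. Even with a tuned cutoff, phnJ can come out roughly ten times as abundant as an obligate partner and trend the opposite way. Background would matter most where carriers are rare, so it could flatten my gradient. I need several subunits that can check one another.

1. I will search phnI, phnJ and phnM separately, after confirming that they co-occur in reference genomes and noting extra copies, especially of phnM.

2. For each, I will calculate prevalence as (hits ÷ gene length ÷ mean copies per carrier), divided by the mean of (hits ÷ gene length) for several universal single-copy genes.

3. Within each sample, the ratios between partners should be near one. Counting error and the scatter among single-copy genes will give me a rough tolerance.

4. I will tabulate best-hit taxonomy by gene for plume, shelf and gyre. A lineage that is plentiful for one subunit and missing for another is suspect, so I will recalculate with the lineages that all three support.

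5. If a gene is in excess, I will raise the identity cutoff, search its reads against a general protein database, look for pileups on one segment, and inspect its neighbors in whatever I can assemble. A correction that works should bring the partners together.

6. I will claim an offshore increase only if every gene shows it. Two are insufficient, since they could share suspect lineages.

7. If they still disagree, I will report all three and provisionally favor the lower, taxonomically plausible values.

False matches are a likely but unproven explanation for such gaps. Sparse references could also depress the lowest gene, so my own data must identify the outlier. Even agreement will establish only genetic potential.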